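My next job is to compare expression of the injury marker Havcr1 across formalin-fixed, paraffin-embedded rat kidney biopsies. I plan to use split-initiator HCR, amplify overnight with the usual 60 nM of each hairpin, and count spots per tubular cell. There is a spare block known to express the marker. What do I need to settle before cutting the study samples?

My readout is a count, and a night at 60 nM may add false spots in paraffin sections, making healthy tubules look injured. Hairpin concentration therefore comes first. I'll cut adjacent sections from the spare block and amplify them overnight at 6 and 60 nM of each hairpin, with and without probes, keeping quenching and imaging identical. The sections without probes will show me what I would count regardless of Havcr1. If the tubular spots hold at 6 nM and false ones drop or remain scarce, the biopsies get 6 nM.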